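Dear colleague,

Small RNA sequencing is used to survey plants for viruses, by reading the fragments into which a plant's defences chop viral RNA. A pool of plants can nevertheless look clean when most are infected, possibly because those defences are subdued in persistent infections. Testing for the viral RNA itself reveals the misses.

Microbiologists meet something similar when seeking enzymes that cut levan, a fructose polymer, by looking for clear zones in agar. An active clone can make a cloudy halo and be passed over, probably because clearing takes much more thorough digestion. In both cases, the thing sought can be present while the sequel that would announce it is missing. That brings me to your project.

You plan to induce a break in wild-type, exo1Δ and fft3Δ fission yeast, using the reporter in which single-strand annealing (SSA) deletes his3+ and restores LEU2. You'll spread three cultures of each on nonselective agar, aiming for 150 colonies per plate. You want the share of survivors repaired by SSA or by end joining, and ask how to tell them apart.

The tempting method is replica plating, but growth is another sequel, and counting sequels tends to undercount events. Here the rebuilt gene is the virus or the cut polymer, and a patch growing without leucine is the small RNA or the clear zone. Call every His− Leu− colony end joining, and you could report a pathway switch that never happened.

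In fft3Δ, and possibly in your other strains, a colony that fails on the replica may well have completed SSA. Nobody knows why, and the evidence is slim, so measure how often in each strain. Use replicas for sorting, but enter double negatives as unassigned. Unlike a cloudy halo, they offer no clue by eye. Pick at least 10–20 per strain from the master plates and sequence the junctions beside parental and Leu+ controls. Intact LEU2 with the intervening DNA gone means SSA. Accept end joining only on seeing its junction, leave failed amplifications unresolved, and adjust your totals accordingly. Finally, look for delay by following both cutting and SSA product by qPCR over 24 hours.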